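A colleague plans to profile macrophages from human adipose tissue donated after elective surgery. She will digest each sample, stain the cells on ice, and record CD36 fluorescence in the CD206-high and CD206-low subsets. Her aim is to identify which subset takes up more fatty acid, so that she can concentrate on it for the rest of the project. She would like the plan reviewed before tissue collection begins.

First, split cells from a few donors between cold CD36 staining and a BODIPY C16 uptake assay, and compare the subset rankings within each donor. Run uptake for 20 minutes at 37 °C, subtracting each subset's dye-free background. This matters because CD36 points the wrong way in naive mouse peritoneum, where MHCII+CD206+ macrophages display less than F4/80-high residents yet take up more dye. If her rankings agree, she can use CD36 as a rough guide for these subsets and conditions. If they disagree, she should choose her subset by measured uptake.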